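Living things can have plenty of fuel and still underperform for want of a supporting ingredient. The skin yeast Malassezia furfur makes brown pigment from tryptophan, but a capable strain can stay pale on a plain detergent-based agar, possibly because no sulfur is added. On a suitable fuller recipe it browns. A test of the organism is always partly a test of its medium.

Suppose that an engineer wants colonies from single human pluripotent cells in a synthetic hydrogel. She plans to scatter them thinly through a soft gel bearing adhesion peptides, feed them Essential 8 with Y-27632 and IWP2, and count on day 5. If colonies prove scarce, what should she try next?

Essential 8 is her plain agar, and colony number her pigment. She could spend months redesigning a serviceable gel because the liquid around it falls short.

The yeast cannot tell her what to add. That comes from experience with Matrigel, where the survival drug Y-27632 can be insufficient for isolated cells in this albumin-free medium. Albumin can help, perhaps by carrying lipids or limiting oxidation, although results vary between laboratories and her gel may behave differently.

She should seed with 1% serum albumin and 10 µM Y-27632, retaining IWP2, and compare triplicates against Y-27632 alone and the commercial supplement CloneR at 10%. If the finding transfers, the combination should roughly match CloneR.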